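Living material keeps traces of its earlier conditions, and standardising a test does not wipe them out.

Some Lactococcus mutants burst in water when they come from unsalted glucose-yeast extract broth. Grown with salt, they look much like normal bacteria, even after washing, probably because their growth medium determines the pressure inside them.

Nematodes reared at 24°C seldom form the large stress granules that heat shock produces in the gonad core of worms reared at 20°C. Acclimation is a possible explanation. A heat-shock reporter still responds normally, so the usual control gives no warning.

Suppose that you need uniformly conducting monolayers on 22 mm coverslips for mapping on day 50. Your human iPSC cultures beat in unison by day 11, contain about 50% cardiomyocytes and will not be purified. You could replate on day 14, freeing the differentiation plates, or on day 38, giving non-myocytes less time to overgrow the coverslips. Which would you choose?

The options end in the same measurement, but deliver cells with different pasts to a demanding step, so they may cope differently.

| Part | Bacteria | Worms | Cardiac cells |
|---|---|---|---|
| History | Growth broth | Rearing temperature | Days before dissociation |
| Challenge | Water | Heat shock | Replating |
| Response | Bursting | Forming granules | Reconnecting |

The table shows a shared pattern only. The cardiac mechanism is unknown, and the direction has to be learned: cultures dissociated after about day 20 tend to form poorly linked clusters. The day 38 option risks slow conduction and wave breaks despite twelve days of recovery. As with the worms' reporter, normal connexin 43 staining could falsely reassure you.

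Choose day 14, and remember these points.

- Age at dissociation matters even when age at measurement is identical.
- The remedy here is timing, rather than medium or temperature. Replate on days 12-18, using about 5 minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632.
- Complete all ageing on the coverslip, waiting at least 10 days before mapping.
- Confirm 1:1 capture and intact wavefronts at 60 and 100 bpm.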